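The Nissl counterstain has a simple job, which is to mark neurons for counting. After high-dose gene delivery to the spine, some sensory neurons expressing the gene most strongly stop taking the stain, possibly because protein synthesis is disrupted. Counting only stained cells conceals both delivery and toxicity.

Immunologists face something similar when selecting brain microglia by the surface protein CD11b. After developmental loss of an actin regulator, a subset displays much less of it, for reasons still unknown. Whatever the mechanisms, both selections can exclude the cells that have changed most.

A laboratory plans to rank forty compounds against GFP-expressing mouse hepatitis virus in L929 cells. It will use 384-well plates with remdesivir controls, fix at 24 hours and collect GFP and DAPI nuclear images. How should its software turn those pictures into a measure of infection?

Recognition here could easily rest on one signal from badly disturbed cells, and such signals often fail first in the worst cases. GFP takes the place of the counterstain or CD11b, while syncytia, the masses of virus-fused cells, are the population at risk of exclusion. Missing them would understate infection, probably most in untreated wells, and make useful compounds look feeble.

By about 24 hours, some dying syncytia have lost GFP although they remain attached. The software should therefore find them from DAPI alone. Merge closely spaced nuclei, filter the clusters by area or nuclear count, and tune the cutoffs to recover hand-marked syncytia while finding almost none in uninfected wells. Report syncytia, GFP area and cell number separately. Remdesivir should lower the first two and preserve the third.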